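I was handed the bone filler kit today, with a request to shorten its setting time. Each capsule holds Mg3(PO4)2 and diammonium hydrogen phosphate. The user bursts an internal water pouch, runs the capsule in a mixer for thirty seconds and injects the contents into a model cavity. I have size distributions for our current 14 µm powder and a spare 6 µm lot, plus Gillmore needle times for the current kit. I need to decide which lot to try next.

My first thought is to use the finer lot, since more surface usually means faster dissolution and earlier setting. Is there any reason to distrust that here?

I would distrust it if the powder came suspended in anhydrous glycerol. Such a paste has to take up its water from the cavity, and fines seem to obstruct the exchange. I could then lose nearly all the struvite to dittmarite without consuming any more powder. But our mixer spreads the pouch water throughout the capsule before injection. Setting does not wait on water travelling inward, so I have no grounds for borrowing the advice to stay coarse.

I will try the 6 µm lot. I will fill three capsules with each powder, keeping salt, water and mixing time constant, and take needle readings at 37 °C. I also need to record working time and extrusion force, because a faster cement may stiffen in the nozzle. If it sets soon enough, injects comfortably and passes our routine phase check, I will recommend the change.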